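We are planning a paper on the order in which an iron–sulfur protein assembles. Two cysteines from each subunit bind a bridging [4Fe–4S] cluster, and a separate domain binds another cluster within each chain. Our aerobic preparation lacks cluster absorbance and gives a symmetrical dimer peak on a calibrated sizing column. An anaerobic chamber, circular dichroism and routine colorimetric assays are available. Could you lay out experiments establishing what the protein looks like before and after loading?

Treat the starting state as unknown. Adventitious metal can link the bridging cysteines, and zinc does so without color, even in reductant. Mistaking that complex for apoprotein would double your size assignment and reverse your assembly order. The first two steps matter most.

1. Remove metals by incubating overnight at room temperature with 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Do not count on a short EDTA exposure instead.

2. Run stripped and unstripped samples on the same column, matching their concentrations and using degassed, reducing buffer. Conversion to monomer points to a metal bridge.

3. Substitute alanine for the bridging cysteines and check the fold by circular dichroism. A mutant that is monomeric both before and after chelation places the bridge at those residues. Delete the other cluster site in a separate construct to learn whether the bridging site is sufficient.

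4. Clear the chelator from the monomer. Inside the chamber, add 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide, leave overnight, then desalt and size. Cluster-driven assembly yields a colored dimer, while the bridging mutant stays monomeric. Allow for something like half remaining unconverted. Unloaded monomer will be colorless, although your second site could color it.

5. Assay iron and acid-labile sulfide immediately, since bridging clusters can decay within hours even anaerobically. Provided only dimers carry cluster, clusters per dimer = (bulk iron per two subunits)/(4f), where f is the fraction of protein in dimers. If the monomer is colored, assay the isolated dimer instead. Subtract clusters at the other sites to estimate bridging occupancy.

When the results agree, describe an apo monomer that pairs upon receiving cluster, and use stripped material for transfer assays. A dimer that persists through mutation and verified demetallation probably reflects true protein contacts, which are common.

This approach has a narrow, in vitro basis, with the metal unidentified, so obtain elemental analysis before and after step 1. Note in your paper that binding partners may alter the state in cells.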